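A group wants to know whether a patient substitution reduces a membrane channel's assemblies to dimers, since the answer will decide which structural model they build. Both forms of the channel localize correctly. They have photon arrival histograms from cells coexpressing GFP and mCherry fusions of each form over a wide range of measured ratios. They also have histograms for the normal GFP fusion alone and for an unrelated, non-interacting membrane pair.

Assembly size is inferred from transfer rates, which must first be separated from the donor's intrinsic decay, fD(t). If a fraction xᵢ of donors transfers at rate kᵢ, survival probabilities multiply, so the normalized decays obey

ε(t) = fDA(t)/fD(t) = (1 − Σxᵢ) + Σxᵢ exp(−kᵢt).

The intrinsic decay cancels only when the reference matches. For single-exponential donors, borrowing the normal channel's reference multiplies ε by exp[t(1/τnormal − 1/τpatient)], distorting both plateau and rates. A distant substitution can bring a baseline shift comparable to FRET despite correct localization. Such shifts are poorly understood and must be checked directly.

The group should therefore repeat the titration with same-session GFP-only cells for both forms. They should pool membrane photons and fit each form's own ratio, allowing for instrument response and using the fewest adequate components.

Each component has efficiency Eᵢ = kᵢτD/(1 + kᵢτD), with τD that form's donor-only lifetime. Active donors average ΣxᵢEᵢ/Σxᵢ. Dimers offer one partner, so this average stays roughly constant as acceptor fraction increases. A rise beyond crowding suggests larger assemblies, although exact subunit counts remain model-dependent and need independent support.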